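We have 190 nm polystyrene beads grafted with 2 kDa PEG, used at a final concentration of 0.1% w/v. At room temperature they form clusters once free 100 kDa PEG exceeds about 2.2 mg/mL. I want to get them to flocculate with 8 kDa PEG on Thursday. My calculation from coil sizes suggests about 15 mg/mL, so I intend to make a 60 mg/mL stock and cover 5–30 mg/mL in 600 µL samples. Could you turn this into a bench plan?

Run as written, your series would probably stay dispersed throughout and suggest, wrongly, that 8 kDa PEG cannot flocculate these beads. The 15 mg/mL estimate is likely to be about sixfold low. On PEG-grafted polystyrene, short chains can need 40–50 times the mass concentration of 100 kDa PEG. They may penetrate the grafted layer, whose soft repulsion would also mask their short-ranged attraction, but that explanation is untested.

1. Reset the estimate to 2.2 × 40–50, or roughly 90–110 mg/mL. Make no additional correction for molecular weight. This exceeds the overlap concentration of about 50 mg/mL, where dilute depletion formulas no longer apply.
2. Dissolve 3 g of 8 kDa PEG in your buffer and bring it to 10 mL, giving 300 mg/mL. Even a 200 mg/mL stock could fall short after 1:1 mixing.
3. Put 300 µL of 0.2% beads in each of seven tubes. Use 0, 80, 120, 160, 200, 250 and 300 µL of stock, with buffer to make 600 µL. The final PEG concentrations are 0, 40, 60, 80, 100, 125 and 150 mg/mL, all at your usual 0.1% beads, which matters because particle concentration shifts onset.
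4. Mix well and hold near 20 °C, since warming can change the polymer's interaction with the beads.
5. Watch for rapid bulk separation and sediment. Do not wait for the strings and branched clusters typical of long PEG. If you include a 100 kDa control, use microscopy or light scattering and allow a day to two weeks.
6. Add closer points below the first positive tube. If none is positive, go higher using more concentrated beads and a larger share of stock.
7. Dilute a flocculated sample well below onset and check that it redisperses, as depletion flocs should.

The multiplier is only thinly documented, for one kind of bead, so let it set your range and take the working dose from your own tubes.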